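A few hours without serum, repeated on successive days, leave mouse B cells less able to switch to IgE antibody. Their stimuli are still present, but the steroid hormones in serum are gone. Replacing the steroid restores switching.

Erwinia bacteria in yeast paste drive fly larvae away when the paste sits on nutrient agar, but not on plain agar, probably because making repellent takes fresh nutrients. The mechanisms differ, but in each case simplified surroundings conceal a real capacity.

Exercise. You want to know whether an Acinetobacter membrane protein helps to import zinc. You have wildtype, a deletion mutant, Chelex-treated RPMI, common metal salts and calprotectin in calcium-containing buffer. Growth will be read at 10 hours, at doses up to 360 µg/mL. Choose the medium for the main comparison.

Solution. Ask what else disappears when the target is removed, because cells missing another essential cannot show their advantage. Chelex and calprotectin both take manganese, which here matches the lost steroid or the agar's nutrients. Without it, wildtype may grow as poorly as the mutant, and the protein would seem unimportant.

As with the steroid, replace selectively. Use 0.1 mM CaCl₂, 1 mM MgSO₄ and 10 µM FeSO₄, with manganese at 25 µM final and no added zinc. Dividing 360 µg/mL by 24 gives 15 µM calprotectin, each molecule binding one manganese ion, so about 10 µM is spare. The benefit is not seen in every laboratory, so verify it against series with neither metal, 25 µM zinc, and both. An import mutant should lag in the main series and catch up when given zinc.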